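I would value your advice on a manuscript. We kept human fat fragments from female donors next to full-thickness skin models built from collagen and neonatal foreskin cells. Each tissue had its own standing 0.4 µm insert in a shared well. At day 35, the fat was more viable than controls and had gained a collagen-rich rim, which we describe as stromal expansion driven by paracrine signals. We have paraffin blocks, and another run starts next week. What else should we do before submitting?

Find out where that rim came from first. Skin model fibroblasts can appear in the next insert by about the third week and encase its contents, which would look just like stromal expansion. This has not been established by lineage tracing, and experience varies among labs, so let your own samples decide.

Your skin cells are male and your fat is female. Run X and Y chromosome FISH on the blocks, scoring many rim nuclei across several sections, with skin model and unexposed fat as controls. Give the fraction of wells containing male cells in the fat, and see whether the benefit survives their exclusion.

In the new run, add cell-free gels and skin models beside empty inserts. Look at floors, walls and fragments weekly, noting whether improvement precedes any arrivals, and image before rinsing at harvest. If cells cross, try fresh plates at every feed and test again.

Also give some fragments filtered conditioned medium. Success would support your paracrine claim, although failure would not disprove it. Meanwhile, say that co-culture improved viability and that contact has not been ruled out.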